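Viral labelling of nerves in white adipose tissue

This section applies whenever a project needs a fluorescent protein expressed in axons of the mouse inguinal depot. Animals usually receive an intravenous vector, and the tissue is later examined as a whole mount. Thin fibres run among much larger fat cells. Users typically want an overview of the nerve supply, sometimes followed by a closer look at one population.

1. Select AAV9-EF1α. It reaches both tyrosine hydroxylase (TH)-positive and CGRP-positive axons, with less off-target cellular signal than CAG. Resist choosing hSyn1 for cleaner pictures: it can skip both classes even though most local nerves make synapsin, and GFP antibodies cannot bring them back.
2. Give 1e12 vector genomes retro-orbitally and wait four weeks for reporter to build up. Inject controls with saline to reveal autofluorescence.
3. Stain for reporter, TH and CGRP, and measure away from labelled cells. This supplies the specificity the promoter lacks. Remember that TH also marks some sensory fibres.
4. Pilot before committing a cohort, since other groups have had mixed outcomes. Score each class's labelled fraction in bundles, around vessels and in parenchyma. Rank vectors on coverage before background, and reconsider promoter or capsid if a class is missing.
5. To isolate one population, retain the ubiquitous promoter and add Cre dependence, for example in Nav1.8-Cre mice. About 3e11 vector genomes of PHP.S injected into the depot limits spread, but plan on roughly 30% coverage. Check Cre-negative animals and adipocytes for leak.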